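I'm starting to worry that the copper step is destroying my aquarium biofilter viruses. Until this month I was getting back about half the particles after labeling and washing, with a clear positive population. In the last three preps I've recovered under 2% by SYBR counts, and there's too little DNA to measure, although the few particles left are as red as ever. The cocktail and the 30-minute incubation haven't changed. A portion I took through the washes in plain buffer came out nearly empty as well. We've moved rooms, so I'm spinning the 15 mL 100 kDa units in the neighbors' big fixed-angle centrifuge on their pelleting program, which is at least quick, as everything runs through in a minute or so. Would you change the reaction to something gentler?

No, I would leave the reaction alone. Your buffer-only portion disappeared without ever meeting copper, so the loss is in the washes. My best bet is that the pelleting program is damaging the membranes or their seals and sending the viruses into the filtrate. A minute is suspiciously fast for these units, which usually take ten minutes or more.

Check what the program delivers in g, rather than rpm. For Amicon Ultra-15 units, the limits are 5,000 g with a 12 mL load in a fixed-angle rotor and 4,000 g in a swinging bucket, though other brands differ. Discard any units that have been through that program. Run new ones at about 2,000 to 3,000 g, checking every five minutes and stopping with 0.5 to 1 mL left.

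The other possibility is that the membranes are intact but the viruses are being concentrated almost to dryness and sticking. To tell these apart, split some unlabeled sample between two new units, run one on the neighbors' program and one gently, and count the input, retentate and filtrate by SYBR. Viruses in the filtrate mean a leak, while viruses missing from both fractions are stuck in the unit. If even the gentle spin leaks, check the cutoff on the box and try another lot, in case the stock changed during the move.

For sticking, pretreat the unit with 1% BSA and rinse it well. After the last spin, let buffer sit on the membrane for ten minutes and pipette it gently over the surface before collecting. If you cannot get a suitable spin, a gravity desalting column will remove the click reagents, at the cost of some dilution.

Once the buffer-only recovery is back to about half, resume labeling as before, and keep each filtrate until you have the counts. If you still have filtrates from the failed preps, your labeled viruses may be recoverable from them, although prolonged contact with the cocktail may have damaged their DNA.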